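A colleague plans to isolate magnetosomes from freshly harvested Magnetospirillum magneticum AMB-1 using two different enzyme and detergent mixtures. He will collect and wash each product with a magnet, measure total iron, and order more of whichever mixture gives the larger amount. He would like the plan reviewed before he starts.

The apparent winner could be credited with iron it never released. In frozen, stationary-phase M. gryphiswaldense MSR-1, one lysozyme and detergent reagent leaves whole cells despite extensive washing and gives more iron than mechanical disruption. That is not established for AMB-1, so he should count.

Have him disperse both products, count cells by phase contrast with DNA staining, and validate against known added cells. He should multiply by starting iron per cell. If the result could explain much of the gap, or clumps could mask cells, he should re-extract mechanically. Otherwise, he can order according to unadjusted iron.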